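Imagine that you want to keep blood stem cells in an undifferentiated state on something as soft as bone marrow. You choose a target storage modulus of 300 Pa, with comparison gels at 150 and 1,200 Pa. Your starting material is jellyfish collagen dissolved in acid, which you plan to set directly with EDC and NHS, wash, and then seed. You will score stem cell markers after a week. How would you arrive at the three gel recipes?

Most of you would look up a conjugation protocol, find NHS at half or all of the EDC concentration, and turn both up and down together. Do that with tilapia skin collagen and you lose control. The available stiffnesses bunch up, and they stop tracking dose linearly. Possibly the additional NHS changes the way the network knits together. Bring NHS down to one tenth of the EDC and you get a wider, better-behaved series. That is the choice that matters most today, and it is a reasonable opening bet for jellyfish.

Please don't go all the way to zero, though. Tilapia gels without NHS are only a half to a third as stiff.

So, to the bench. First, chill your collagen on ice, along with a fresh solution of EDC, NHS and sodium chloride in water. Add no neutralizing buffer, and keep the salt the same throughout.

Second, mix them to finish at 0.3 percent collagen by weight and 22, 50 or 100 millimolar EDC. That means 2.2, 5 or 10 millimolar NHS. Pour three of each and leave them overnight at 25 degrees Celsius.

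Third, at 24 hours, put them on the rheometer at 37 degrees. You want the storage modulus to stay above the loss modulus.

Fourth, plot stiffness against dose. Tilapia would give you something like 150, 800 and 1,500 pascals. It barely holds together at 10 millimolar, and it flattens out around 1,650 pascals at 150 to 200, so there is little to gain at either end. A jellyfish is a very different animal, and your plot might land elsewhere. If it fails to cover your targets, try other ratios and collagen concentrations.

Finally, read off the doses for 150, 300 and 1,200 pascals. Cast those three recipes, give them six 40-minute washes in PBS, and seed your stem cells on them.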